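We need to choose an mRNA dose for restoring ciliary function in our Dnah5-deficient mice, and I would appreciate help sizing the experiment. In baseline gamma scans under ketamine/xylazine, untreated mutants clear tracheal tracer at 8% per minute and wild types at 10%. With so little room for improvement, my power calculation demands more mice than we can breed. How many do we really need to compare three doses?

Change the endpoint before recalculating. Exhaled air probably drives your mutants' clearance, and it cannot be subtracted because its contribution shrinks when cilia work.

Euthanize by anesthetic overdose, confirm death, and keep each body horizontal at 37°C. Immediately deposit tracer near the bifurcation and image for 15 minutes. Express initial clearance slopes as percentages of the euthanized wild-type slope. Untreated mutants should approach zero, widening your window roughly fivefold.

Experience elsewhere is mixed, so confirm that separation in a pilot and size groups from its variance. Partial rescue may not raise clearance proportionally.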